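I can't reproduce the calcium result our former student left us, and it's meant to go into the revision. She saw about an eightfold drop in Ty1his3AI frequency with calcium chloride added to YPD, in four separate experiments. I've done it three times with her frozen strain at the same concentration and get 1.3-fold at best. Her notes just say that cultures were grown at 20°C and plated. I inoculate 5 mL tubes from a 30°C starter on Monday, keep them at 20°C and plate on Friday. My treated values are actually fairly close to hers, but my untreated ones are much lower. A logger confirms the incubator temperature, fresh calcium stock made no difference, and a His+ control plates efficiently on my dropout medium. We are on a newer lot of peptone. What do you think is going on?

My best bet is that you're harvesting later than she did. By Friday your cultures are probably entering stationary phase, where untreated His+ frequencies can be severalfold below mid-exponential ones and calcium makes little further difference. That would explain why your treated values match hers while your baseline has fallen. Insertions are heritable, but the His+ fraction can still fall, possibly because cells with active Ty1 are outgrown. Harvest in mid-exponential phase, around 10⁷ cells per mL, and plate without outgrowth. From 5,000 cells per mL, that takes roughly two days.

The inoculum matters too. Ty1 transposes poorly at 30°C, so a heavy inoculum from your starter allows only a few doublings at 20°C before saturation, however long the tubes sit. She may have started from very few cells or pregrown them in the cold. Both your conditions could then be near the background carried in from the starter, especially if you dilute only 1:100 or less.

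The new peptone is the next suspect. Lots differ in calcium and other metals, so yours may supply enough of something inhibitory to use up most of the effect. A change in water could do the same.

Test timing and inoculum first. Use both your usual inoculum and about 5,000 cells per mL, each with and without calcium. Run five cultures per condition and sample at matched mid-exponential density, allowing slower ones extra time so treated and untreated cells complete similar doublings. Sample again on Friday. Plate the starter too, to measure the His+ cells already present. If timing is responsible, her untreated frequency and calcium effect should appear early and fade by Friday. Add sterile calcium after autoclaving, and check pH, precipitation and clumping, since calcium can flocculate yeast and distort viable counts.

If the baseline stays low, compare your peptone with her lot, or a different one borrowed from a neighbor. If peptone is responsible, have the metals measured in both media and run a calcium dose response in defined medium, bearing in mind that standard nitrogen base already supplies about 1 mM. If none of this helps, test several fresh colonies from her stock alongside another reporter strain. It is also worth asking her now for her harvest density, inoculum, vessels, timing and raw counts.

Her result may well be real, but I'd include the eightfold figure only once you can reproduce it and state the conditions it needs, including growth phase and doublings.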